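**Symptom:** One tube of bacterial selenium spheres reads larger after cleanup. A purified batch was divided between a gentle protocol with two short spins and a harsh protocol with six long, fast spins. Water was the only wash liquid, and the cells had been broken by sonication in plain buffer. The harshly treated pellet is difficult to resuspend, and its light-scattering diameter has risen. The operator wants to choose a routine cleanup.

The usual remedy is to choose the gentler treatment, which can mislead when detergents are involved. Triton X-100 removes less natural cap than boiling SDS yet can aggregate particles more, while SDS affects size inconsistently. Reports differ between laboratories, so detergent washes need your own separate checks of composition and aggregation.

These particles met no detergent, so the usual remedy applies. Hard pelleting probably packed them into clumps. Use the two short spins, resuspend thoroughly, and confirm that diameter and polydispersity match the starting batch.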